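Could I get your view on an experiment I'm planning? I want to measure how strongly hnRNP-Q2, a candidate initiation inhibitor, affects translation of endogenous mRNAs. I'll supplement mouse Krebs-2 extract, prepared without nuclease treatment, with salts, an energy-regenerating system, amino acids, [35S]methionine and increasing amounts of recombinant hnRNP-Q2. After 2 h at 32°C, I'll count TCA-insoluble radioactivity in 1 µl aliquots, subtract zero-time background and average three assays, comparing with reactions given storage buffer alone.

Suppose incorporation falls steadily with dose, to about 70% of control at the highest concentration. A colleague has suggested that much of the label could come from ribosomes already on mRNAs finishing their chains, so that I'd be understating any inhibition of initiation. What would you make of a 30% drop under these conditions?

If I imagine this giving the wrong answer despite clean controls, the weak step is equating incorporation with initiation. Without nuclease treatment, the extract retains loaded polysomes, which finish their chains whether or not initiation is blocked. That label arrives after time zero and appears in the buffer control too, so neither comparison identifies it.

Could two hours make it negligible? Run-off takes minutes, so many successive rounds would swamp it. But that requires sustained, efficient reinitiation, and ascites extracts generally reinitiate much less well than reticulocyte lysate and lose activity during incubation. Each preloaded ribosome makes about half a chain on average. If it then makes only one or two more, run-off supplies roughly a third or a fifth of the label, and poorer reinitiation could push that beyond half. A substantial contribution seems likely to me.

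If hnRNP-Q2 acts only on initiation, its true effect is 30% divided by the initiation-dependent fraction of the signal. As rough illustrations, a fraction of two-thirds means 45% inhibition, and one-half means 60%.

So I think your colleague is right. I would report a 30% fall in total incorporation, which probably understates the inhibition of initiation appreciably. Run parallel reactions with a saturating initiation blocker, such as hippuristanol or harringtonine, and subtract that floor from both treated and control counts. Also add hnRNP-Q2 together with the blocker: an unchanged floor would support an effect on initiation, whereas a further fall would implicate elongation or mRNA stability.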